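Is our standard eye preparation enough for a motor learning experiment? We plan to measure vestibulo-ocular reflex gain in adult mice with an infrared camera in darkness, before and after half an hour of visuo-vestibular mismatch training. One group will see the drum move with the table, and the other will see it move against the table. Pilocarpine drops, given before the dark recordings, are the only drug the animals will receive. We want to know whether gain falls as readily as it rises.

Best answer: Yes, it is. The time to reconsider pilocarpine is when mice also get a systemic muscarinic antagonist. After scopolamine, the usual drops are said to leave the pupil too wide for tracking in darkness, though that rests on anecdote. In that setting you would pilot added brimonidine/timolol drops and give them to all groups. Pilocarpine is your only drug, so nothing is blocking the iris receptors it acts on. Use your normal pilocarpine dose, on the same schedule in both training groups, and go ahead.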